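The effect of a treatment can wane even though the treatment is faithfully renewed. In zebrafish larvae, the inhibitor flavopiridol at first reduces the phosphate tagging of a protein by its target enzyme. Within days the tagging returns, despite daily fresh drug, possibly because the larvae make more enzyme. The dosing record is thus a poor guide to their state at harvest.

**Worked case**

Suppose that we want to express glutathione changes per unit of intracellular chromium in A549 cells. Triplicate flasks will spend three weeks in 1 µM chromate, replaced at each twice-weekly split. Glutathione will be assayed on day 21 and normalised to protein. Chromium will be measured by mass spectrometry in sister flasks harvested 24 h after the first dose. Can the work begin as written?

The two halves of this ratio come from opposite ends of a long exposure. Whenever an effect fades, its opening value overstates its final one. Replacing chromate is like replacing the inhibitor, and cellular chromium, like enzyme inhibition, is the internal quantity assumed to hold. The denominator would probably be too large, making chromium seem less potent than it is.

Repeatedly passaged A549 cells can level off at roughly one third of their 24 h chromium, even when growth slows. The cause is unknown, and the feedback proposed for the fish should not be assumed here. Amend the plan by measuring chromium weekly in a two-week pilot, and again in sister flasks on day 21. Fix the harvest density, medium volume and interval since dosing. Divide the chromium amount by cell number times mean cell volume, and use the day-21 concentration in the ratio.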